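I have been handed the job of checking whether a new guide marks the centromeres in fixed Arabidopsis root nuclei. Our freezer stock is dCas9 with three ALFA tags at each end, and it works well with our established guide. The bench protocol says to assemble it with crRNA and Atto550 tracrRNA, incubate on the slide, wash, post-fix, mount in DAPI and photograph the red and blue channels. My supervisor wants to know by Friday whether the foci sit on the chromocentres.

My first thought is whether this stock has enough tags. That matters when the light comes from an anti-ALFA minibody, a nanobody-Fc fusion, followed by a fluorescent secondary antibody. In that arrangement six tags per end give about twice the signal of three per end, although twelve per end make labelling worse.

But nothing in this protocol binds the tags. The red light comes from the dye on the tracrRNA, and each complex carries one tracrRNA however many epitopes the protein has. Longer arrays would add no fluorophores, so recloning would cost weeks and gain nothing. I will use the stock we have.

I will prepare three slides from the same nuclei, one with the new guide, one with the established guide and one without crRNA. All three get the same protein concentration, washes and exposure. Then I will overlay red on DAPI and score whether the foci fall on the bright chromocentres. If only the established guide gives spots, I will look first at the new crRNA and its target.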